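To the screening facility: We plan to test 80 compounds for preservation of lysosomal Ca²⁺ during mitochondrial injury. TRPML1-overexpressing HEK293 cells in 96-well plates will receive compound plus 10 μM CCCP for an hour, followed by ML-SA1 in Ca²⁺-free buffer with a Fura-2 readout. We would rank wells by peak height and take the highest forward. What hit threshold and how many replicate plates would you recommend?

Thank you for the details. We can't set a threshold yet, because the injury modifies the channel that produces your signal. Wherever damage makes a release route more responsive, a depleted source can outperform a healthy one. Protection then shows up as a decrease.

In your plates, oxidants generated by CCCP will sensitize TRPML1. A compound that suppresses them might preserve lysosomal Ca²⁺ and also bring the peak down toward the uninjured value. Your ranking would discard it, while possibly favouring compounds that worsen oxidation.

With this dose and duration, CCCP raises the ML-SA1 peak but lowers the response to GPN, which releases Ca²⁺ by another route. That holds with overexpressed channel, probably because stronger gating more than makes up for partial drainage. Please start with a control plate of vehicle and CCCP wells, giving GPN to some and a submaximal ML-SA1 dose to others, all with 1 mM EGTA. Express baseline-subtracted peaks relative to vehicle. We will derive the threshold and replication from the gap and variability in the GPN wells. Select hits by recovery of GPN toward one, then retest them with ML-SA1. If a compound prevents tonic channel activation, the elevated agonist ratio should also come down toward one.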